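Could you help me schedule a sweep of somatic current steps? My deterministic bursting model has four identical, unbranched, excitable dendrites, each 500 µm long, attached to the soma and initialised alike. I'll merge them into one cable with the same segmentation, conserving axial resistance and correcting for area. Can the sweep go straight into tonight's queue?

Merging excitable dendrites can cost a model a firing mode, such as tonic firing in Purkinje cells or bursting in neocortical pyramidal cells. That happens when the collapse shortens the tree, probably because the somatic and dendritic spike generators become too tightly coupled. You would then need time to tune a long, thin, active coupling compartment.

Your merge shortens nothing. The radius-weighted mean of four 500 µm lengths is still 500 µm, and identical cables driven from one soma carry identical voltages, so one can represent them all. Double the radius, apply the resulting area factor of two to dendritic capacitance, membrane current densities and any calcium shell depth, and queue the sweep tonight.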